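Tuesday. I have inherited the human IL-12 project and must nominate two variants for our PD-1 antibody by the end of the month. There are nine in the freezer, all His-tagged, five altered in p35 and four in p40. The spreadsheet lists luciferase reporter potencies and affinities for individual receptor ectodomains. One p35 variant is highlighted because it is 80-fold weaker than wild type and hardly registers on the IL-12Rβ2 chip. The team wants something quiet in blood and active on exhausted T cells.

Most people would clone the highlighted variant and expect the antibody to win back those 80-fold. But what would the antibody be replacing? It holds the cytokine on a cell. IL-12 probably lands through p40 and IL-12Rβ1, and only then recruits IL-12Rβ2 through p35. This variant has a normal p40, so it may land perfectly well and stall afterward. In that case a second anchor would add almost nothing, and PD-1-negative cells could soak up drug too. Neither spreadsheet column tells me whether it still sticks to cells.

That measurement therefore comes first. I will titrate all nine and wild type, with no targeting antibody attached, on cells expressing both chains. I'll begin with 10 pM to 1 µM, adjust until wild type saturates, read anti-His staining by flow, and subtract the signal on receptor-negative cells. Then I'll repeat it on activated T cells.

My nominees must have lost most of their cell binding while still signaling at high concentration. I suspect they will be p40 variants. The evidence for that is narrow and the mechanism is inferred, though, so the p35 variants get the same test.

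For each nominee I need matched anti-PD-1 and irrelevant-antibody fusions, diluted across both wild-type and untargeted mutant potency. Rescue is the control EC50 divided by the targeted EC50. I would expect about one from a normal cell binder, and for the others I simply have to measure it. It should disappear on PD-1-negative reporters and fall as I add free blocking antibody.

Next I'll mix dyed PD-1-positive and undyed knockout activated T cells one to one, stimulate for 30 minutes, and look for extra phospho-STAT4 over the control fusion in the dyed cells alone. Finally, bead-calibrated counts with saturating antibodies will tell me whether our reporter's ratio of PD-1 to receptor resembles that of tumor-infiltrating T cells.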